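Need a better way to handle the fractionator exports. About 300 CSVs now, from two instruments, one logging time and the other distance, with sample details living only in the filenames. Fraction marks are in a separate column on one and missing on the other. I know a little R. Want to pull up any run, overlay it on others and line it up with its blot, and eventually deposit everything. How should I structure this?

I'd make one R project with untouched raw files, a sample sheet, and a script that converts both formats into one table. At 300 runs, you don't need a database. Use folders called raw, metadata, blots, processed and scripts, with raw backed up and read-only.

Give each gradient a permanent ID and a row in runs.csv, holding its original filename, date, instrument, strain, treatment, dose, gradient, rotor, speed, spin time, load and matched control. Parse the filenames once with stringr, correct the results by hand, and add future runs on the day you collect them. Keep fractions.csv for run ID, fraction number, start and end, and blots.csv for image file, antibody, lane, run ID and fraction number.

Write one readr function per instrument, each returning run ID, original position, unit and absorbance. Convert to volume from the top, using flow rate for time and tube cross section for piston distance, and save the combined table with saveRDS. Where marks are missing, reconstruct them from the collection start and fraction size, and flag them as estimated. Measure the delay between detector and outlet with dye on each instrument, since an uncorrected offset can put a band under the wrong peak.

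Then write one ggplot2 function that takes run IDs and overlays them. Make baseline subtraction, area normalization and peak alignment optional, because alignment can hide real shifts. For blots, plot lane numbers at the fraction midpoints and place the cropped image underneath with patchwork. Get this working on three runs from each instrument before importing everything. If labmates later want to browse without R, add a small Shiny app.

For deposition, Zenodo will give you a DOI. Upload the raw files, metadata, processed traces as CSV, uncropped blots and scripts, with a README defining columns and units and an renv lockfile recording package versions.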